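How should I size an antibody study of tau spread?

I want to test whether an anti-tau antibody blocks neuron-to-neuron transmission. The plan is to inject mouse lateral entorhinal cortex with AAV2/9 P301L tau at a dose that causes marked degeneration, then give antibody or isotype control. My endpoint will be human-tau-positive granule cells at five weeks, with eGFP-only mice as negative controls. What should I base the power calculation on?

**Best answer:** Check the endpoint before powering on it. Destruction of this pathway by tau puts even co-injected eGFP into scattered granule cells. Your eGFP-only mice will miss that because their axons survive. An antibody that simply protects the projection could therefore lower your count without blocking transmission.

Run a pilot with 2 billion particles each of tau and eGFP vectors, beside 3 billion of eGFP alone. At five weeks, count granule cells containing either protein, and measure source neuron survival and terminal loss. Keep the co-injection and those measurements in both arms of any antibody study.

Next, use in situ hybridization to seek transgene RNA in labeled granule cells. They probably acquire vector from dying terminals, though they might absorb leaked protein. Transcripts point to vector transfer. No transcripts favors uptake, as long as weakly transduced neurons register.

If eGFP appears downstream, drop granule cell counts as your measure of tau-specific transmission. Power this study on entorhinal survival instead, check tau expression, and present it as a test of protection.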